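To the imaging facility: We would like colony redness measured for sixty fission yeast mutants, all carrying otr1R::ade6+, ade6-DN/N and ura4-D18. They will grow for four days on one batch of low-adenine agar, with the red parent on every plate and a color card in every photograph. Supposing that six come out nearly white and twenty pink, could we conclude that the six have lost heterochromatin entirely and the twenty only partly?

Lighting differences between photographs would be the usual concern, but your color card lets us correct for those.

What we cannot supply is the other end of your scale. You have a reference for intact function and none for its absence. Whenever a proxy is anchored at just one end, it is easy to assume that the largest change means the most complete defect, although complete loss may give a middling signal and unrelated processes a larger one.

Here redness stands in for heterochromatin, and your ranking could come out backwards. The pinks might include mutants with no H3K9 methylation at all. The near-whites might be transcription mutants, or chaperone mutants that still have subtelomeric heterochromatin. Why those are paler is unknown. A colony can even be white with its reporter silent, if a pigment gene such as ade5 has been shut down.

The images therefore would not support that conclusion. The color of complete loss can depend on the endogenous allele: clr4∆ is faint pink to nearly white with ade6-m210, but can be plainly pink with your ade6-DN/N. Findings vary between laboratories, so please check by adding clr4∆ with ade6-DN/N to each plate. We will then report which mutants match it and list the paler ones separately.

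Take the matches forward to H3K9me2 ChIP at dg and tlh, normalized to act1. Background signal at both would justify calling the loss clr4∆-like. For the near-whites, measure the reporter transcript by RT-qPCR before describing them as desilenced.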